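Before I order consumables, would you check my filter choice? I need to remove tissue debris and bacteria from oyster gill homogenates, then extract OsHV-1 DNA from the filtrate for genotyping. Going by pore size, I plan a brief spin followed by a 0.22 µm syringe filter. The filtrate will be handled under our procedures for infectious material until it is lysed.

Pore size is a reasonable guide for this job. It misleads when someone uses it to declare a liquid free of virus: even 750 kDa fibres can pass enough OsHV-1 to kill injected oysters, so that claim needs qPCR and an infectivity test.

You want the virus in the filtrate and are already handling it accordingly. OsHV-1 passes a 0.22 µm filter, while debris and ordinary bacteria stay behind, so there is no viral clearance to demonstrate. Order the filters, then spin, filter and extract as you proposed.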